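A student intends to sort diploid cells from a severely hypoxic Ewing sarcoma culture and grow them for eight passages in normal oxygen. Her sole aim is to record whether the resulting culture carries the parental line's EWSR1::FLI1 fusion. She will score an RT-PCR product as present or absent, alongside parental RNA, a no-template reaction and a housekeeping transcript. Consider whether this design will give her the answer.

Question 1. When would a culture with this history need a never-hypoxic diploid reference?

It would need one if it were being used in a comparison that depended on ploidy or nuclear size. In one Ewing line, diploids isolated after severe hypoxia develop enlarged nuclei by 6–10 passages, while unexposed diploids do not. For such comparisons, each fraction is measured after sorting and again at use.

Question 2. Does that change affect what this student is asking?

It does not, because she is only scoring the presence of the founding fusion. Diploid and polyploid descendants of the line both inherit it. Even if the nuclei enlarge, and whatever the reason, a specific product still shows that the fusion is there.

Question 3. What should she do?

She should run the assay as planned, without extra sorted fractions or nuclear imaging. Parental RNA shows that the reaction works, the blank checks for contamination, and the housekeeping transcript shows that her sample can be amplified. If those controls behave and the expected product appears, she should record the culture as fusion-positive.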